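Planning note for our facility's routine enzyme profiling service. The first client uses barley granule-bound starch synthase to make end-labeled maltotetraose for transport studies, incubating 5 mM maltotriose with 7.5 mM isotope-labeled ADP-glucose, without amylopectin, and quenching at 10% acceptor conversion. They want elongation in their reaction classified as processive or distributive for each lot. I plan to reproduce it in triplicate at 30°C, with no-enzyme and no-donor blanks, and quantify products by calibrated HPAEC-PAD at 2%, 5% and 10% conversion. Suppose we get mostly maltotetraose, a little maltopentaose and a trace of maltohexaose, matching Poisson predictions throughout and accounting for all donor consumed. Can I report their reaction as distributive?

To call this distributive, I need the product pattern to reflect release after each addition, the assay to account for the products, and my conditions to represent the client's reaction.

At 10% conversion, independent additions give a Poisson mean of about 0.105. From 5 mM maltotriose, I expect roughly 470 µM maltotetraose, 25 µM maltopentaose and 0.9 µM maltohexaose. The pentaose-to-tetraose ratio should rise from about 1% to 5% across my three samples. An enzyme that often retained its product would give excess longer chains even at the lowest conversion, so agreement throughout leaves little room for that.

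Could a processive enzyme be forced to stop after one addition? Donor starvation might do it, but only about 0.53 mM of the 7.5 mM ADP-glucose has been used. A small enzyme population might instead make long chains that escape detection, but those would consume donor, and the short products account for all of it. Within the precision of that balance, there is no hidden polymer. Contaminating hydrolases could trim long products, but I would expect glucose or maltose and a distorted distribution, and the no-donor blank covers donor-independent reshuffling of maltotriose.

My strongest case for the opposite answer is that granule-bound starch synthase can behave processively within a starch granule and, as I recall, when amylopectin is added in solution. An assay without amylopectin could therefore misrepresent what it does in barley. But the client also omits amylopectin, and I am reproducing their concentrations and endpoint. They are asking about that reaction, so its behavior in a granule cannot overturn the classification. Variation between lots is covered by testing each one.

I see no material risk of misclassification given those results. I will run the profiling as planned and, for each lot showing this pattern, report elongation as distributive under the client's reaction conditions.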